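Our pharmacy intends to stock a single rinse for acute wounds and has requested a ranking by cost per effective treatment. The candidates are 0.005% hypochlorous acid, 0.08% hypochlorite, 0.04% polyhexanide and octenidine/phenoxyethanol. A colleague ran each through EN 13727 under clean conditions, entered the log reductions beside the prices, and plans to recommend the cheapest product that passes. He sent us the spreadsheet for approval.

Hold the ranking until the products have been retested with peptone and low albumin as the organic load. Clean conditions can flatter dilute chlorine by several logs, enough to put the wrong bottle first. A rinse near 0.005% can look excellent there yet do nothing in acute exudate, probably because protein fragments use up its chlorine. Expect octenidine/phenoxyethanol to change little and polyhexanide mainly to change speed. Ranking on the dirty load would also mislead, as albumin plus erythrocytes can penalize chlorine more than exudate with comparable protein does.

For the retest, put the bacteria in sterile pH 7.2 broth made with 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride per litre. Leave 1 mL with 1 mL of 3 g/L bovine albumin for two minutes, then add 8 mL of product, giving 2 g/L peptone and 0.3 g/L albumin. Count survivors neutralized at 1, 5 and 15 minutes, and compare prices among products that still work within the intended contact time.

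The match to equally diluted acute exudate is only loosely established, so confirm close decisions in real exudate. Bleeding wounds and biofilms need separate evidence.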